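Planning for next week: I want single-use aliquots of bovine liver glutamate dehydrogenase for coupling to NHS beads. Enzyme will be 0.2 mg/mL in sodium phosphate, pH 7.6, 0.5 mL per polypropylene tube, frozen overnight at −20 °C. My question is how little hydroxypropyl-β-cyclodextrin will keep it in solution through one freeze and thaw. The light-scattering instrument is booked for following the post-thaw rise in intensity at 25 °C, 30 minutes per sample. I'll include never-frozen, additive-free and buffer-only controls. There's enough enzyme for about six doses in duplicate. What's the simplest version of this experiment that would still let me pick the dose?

The obvious version is a wide dose series, taking the lowest concentration whose scattering trace stays flat. Before settling on that, I should think about the buffer. Sodium phosphate can acidify sharply as its dibasic salt crystallises during freezing, and cyclodextrin won't prevent that. Still, my test tubes will have the same buffer, volume and freezer as the real aliquots, so that stress belongs in the test. It might make every dose fail, but it wouldn't make a successful dose misleading.

Could the additive spoil the coupling? It has no amines, and its hydroxyls compete poorly with lysines for NHS esters at pH 7.6, particularly at the low dose I'm seeking. Its own scattering also seems manageable. It may lift the baseline at the top of the range, but that contribution is steady and small beside substantial aggregation of such a large enzyme.

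What bothers me more is whether a flat trace means soluble protein. Much of the damage may happen in the ice or during thawing, before recording begins. A badly protected sample could have finished aggregating, or be dropping flakes out of the beam, and show less rise than a partly protected one. Absolute intensity would help, but it weights large particles so heavily that it can't tell me what fraction I've lost. Spinning the sample and reading the supernatant can, and 0.2 mg/mL should give a usable absorbance near 0.2 at 280 nm in a one-centimetre microcuvette, without costing extra enzyme.

I'll freeze duplicates at 0.01, 0.03, 0.1, 0.3, 1 and 3% w/v, keep my planned controls, and thaw each tube identically just before its slot. After each thirty-minute trace, I'll spin that same sample and read its absorbance. I'll choose the lowest dose at which both tubes retain at least 90% of the never-frozen soluble protein without rising scatter, provided the next dose also passes. If protection falls within this range, I'm reasonably sure of locating it to about threefold, which is enough for making aliquots.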